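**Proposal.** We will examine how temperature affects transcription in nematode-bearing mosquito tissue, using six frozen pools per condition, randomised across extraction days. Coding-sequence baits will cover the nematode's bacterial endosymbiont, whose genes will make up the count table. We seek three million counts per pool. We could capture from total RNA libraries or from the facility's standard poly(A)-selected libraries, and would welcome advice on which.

**Review.** Confounding by extraction day is already dealt with by randomisation.

The first option leaves one enrichment step to exclude a huge background, which can persist for some targets and crowd out useful reads. For a nematode captured from total RNA, rRNA can be heavy and only 20-30% of mapped reads countable, against about 50% after poly(A) selection. The cause is unknown, and other labs' experience is mixed.

That shortfall, however, concerns counting a eukaryote's genes, and every gene counted here is bacterial. Endosymbiont capture from total RNA gives about 90% coding reads and very little rRNA. Poly(A) selection would discard most of the desired messages, which lack long, stable tails.

Use total RNA as usual. Budget three million divided by (target-mapped fraction × 0.9), allow for duplicates, and confirm both fractions in the routine depth pilot.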